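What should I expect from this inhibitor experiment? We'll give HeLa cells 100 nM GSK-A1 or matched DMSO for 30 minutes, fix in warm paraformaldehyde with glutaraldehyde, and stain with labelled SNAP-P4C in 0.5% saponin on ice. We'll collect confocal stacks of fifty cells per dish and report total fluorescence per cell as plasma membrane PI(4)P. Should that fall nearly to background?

Solvent effects are the usual concern, but your matched DMSO dishes cover those. I would look instead at your reliance on sample preparation to select a compartment, when the readout itself ignores location. Selectivity seen with one detector may belong to that particular pairing of detector and preparation. Change the detector, and structures that used to stay dark may enter the total.

Saponin has its reputation as the plasma membrane condition from PI(4)P antibodies, which largely miss the Golgi in it. GSK-A1 mainly depletes the surface pool, so any internal lipid that your probe sees should mostly persist. Total fluorescence would then understate the surface loss, and you might blame a weak inhibitor.

Expect only a partial fall. Under your conditions, recombinant P4C labels the plasma membrane, Golgi and endosomes in the same cell, although why it differs from antibodies is unknown. The cell outline should fade while the Golgi and scattered puncta remain.

Keep the fixation, at 4% paraformaldehyde and 0.2% glutaraldehyde, and the cold saponin stain, with 500 nM probe for 45–60 minutes. Add markers for the three compartments, and replace the whole-cell total with background-subtracted mean intensity inside each marker's mask. Report the plasma membrane value as your result, with the Golgi value from the same cells to show how selective the inhibitor is.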